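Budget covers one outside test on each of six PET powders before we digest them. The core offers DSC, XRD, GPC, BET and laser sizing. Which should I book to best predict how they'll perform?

Book DSC. Crystallinity is usually the strongest predictor of how well PET digests, with rates falling steeply once it rises past roughly 20%, and you can't judge it by looking at a powder. The same run gives you the glass transition, which helps in choosing a digestion temperature, and shows cold crystallization, which hints at how readily each powder might crystallize during a long, hot incubation.

Ask for 5 to 10 mg of each, run under nitrogen from about 25 to 290 °C at 10 °C/min. Make sure they report the first heating scan, because melting erases the history you want to measure. Percent crystallinity is the melting enthalpy minus the cold crystallization enthalpy, divided by 140 J/g and multiplied by 100. Get the raw curves too, and treat differences of a few percentage points as ties. Send the powders exactly as you'll digest them, without hot drying.

Also ask for the calibrated heat capacity step at the glass transition. Dividing it by 0.405 J/(g·K) gives the mobile amorphous fraction, which enzymes attack most readily. Grinding can turn some of this rigid without raising crystallinity, so a low-crystallinity powder with a clearly smaller step may underperform, though this is only a rough guide.

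Particle size is the next most useful thing, and you can cover that yourself. Sieve all six to a common fraction, such as 150 to 300 µm, before sending samples, or estimate sizes from microscope photos if you must use them as supplied. Expect those with the lowest crystallinity and largest step to go furthest, with finer powders starting faster among otherwise similar ones.

I'd switch to laser sizing only if you already know that the six have similar crystallinity and milling history, for instance if they're all pre-frozen and cryomilled the same way from one amorphous stock. BET is better for porous or precipitated material, but ordinary ground PET often has too little area to measure well. XRD largely duplicates the crystallinity result without the thermal information, and GPC is more useful for following chain damage than for predicting digestion.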